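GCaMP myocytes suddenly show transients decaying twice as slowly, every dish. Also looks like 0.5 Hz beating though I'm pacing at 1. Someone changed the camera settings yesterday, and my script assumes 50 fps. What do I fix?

Fix the frame rate in your script. The camera is almost certainly now running at 100 fps, so beats one second apart are 100 frames apart, which your script reads as two seconds. That gives both the apparent 0.5 Hz and the doubled decay time.

Confirm it from the timestamps in a new file, or time a 1,000-frame acquisition, which should take about 10 seconds. Then:

- Have the script read each file's actual frame interval, and warn you when beat rate and pacing rate disagree.
- Rerun everything recorded since the change. The data should be fine, but rescale anything defined in frames, such as smoothing windows and minimum peak spacing.
- Check exposure, binning and gain too, as these affect noise and intensity comparisons with older recordings. Save your own camera preset to load each session.

If the camera really is at 50 fps, the cells are probably following every second stimulus. Check the bath temperature first, since cooling slows decay and can cause missed beats in every dish. Then check the stimulator rate and electrodes, find the capture threshold again and pace about 20% above it.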